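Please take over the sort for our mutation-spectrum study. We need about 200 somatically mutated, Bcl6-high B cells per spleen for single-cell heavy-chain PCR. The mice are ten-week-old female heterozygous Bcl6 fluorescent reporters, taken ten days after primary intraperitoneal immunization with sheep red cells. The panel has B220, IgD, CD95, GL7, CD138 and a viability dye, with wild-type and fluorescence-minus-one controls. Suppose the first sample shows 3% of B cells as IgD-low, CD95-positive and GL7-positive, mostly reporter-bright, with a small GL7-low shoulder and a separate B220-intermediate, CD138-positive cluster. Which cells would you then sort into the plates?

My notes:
I need about 200 mutated, Bcl6-high cells from each spleen, and 3% of splenic B cells is around a million, so I can afford a strict gate. What I have to settle is whether anything in the mice or the stain makes that population different from what it appears to be.

The reporter comes first. If it is a knock-in, it may weaken the allele it marks, and Bcl6 dosage matters to germinal centers. But these mice keep a normal copy, and a distinct 3% population shows that they are responding well. Bcl6 is autosomal, so X inactivation won't hide expressing cells in females. Fluorescence could linger after Bcl6 switches off, but requiring high GL7 and excluding CD138 should remove most departing cells, and those would generally carry mutations anyway.

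Some anti-CD95 clones also trigger the receptor, and germinal center B cells die readily. That could matter if I were culturing them. With a short, cold stain, a viability gate and deposition straight into lysis buffer, there is little opportunity for death, and none worth considering for a change in heavy-chain sequence.

Sheep red cells also provoke an extrafollicular response, which probably accounts for much of the B220-intermediate, CD138-positive cluster. Those plasmablasts would amplify easily, but they have shut down Bcl6 and many will be unmutated. The GL7-low shoulder could hold cells entering or leaving the reaction, and I have no need of it. Day ten is late enough for most established germinal center cells to carry a few substitutions, although some sequences will still be germline and only sequencing can identify them.

I'll sort live, single, B220-positive, IgD-low, CD95-positive, GL7-high, reporter-bright, CD138-negative cells, one per well, leaving out the shoulder and the plasmablast cluster. I'll fill about four 96-well plates per spleen so that failed amplifications and germline sequences should still leave roughly 200. I'm confident this ordinary germinal center gate is the right one.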